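After three days in low oxygen, natural killer cells in a mixed blood culture release their toxic granules less readily than controls do. After seven, the two groups look alike on this measure, although killing remains impaired. A week-long experiment misses the early defect in release.

On a much shorter clock, trypsin boosts sodium current in isolated mouse kidney tubules. The current crests after three to five minutes and then subsides, probably as channels break down, so delayed readings understate activation. The mechanisms differ, but each response is shorter-lived than the experiment used to find it.

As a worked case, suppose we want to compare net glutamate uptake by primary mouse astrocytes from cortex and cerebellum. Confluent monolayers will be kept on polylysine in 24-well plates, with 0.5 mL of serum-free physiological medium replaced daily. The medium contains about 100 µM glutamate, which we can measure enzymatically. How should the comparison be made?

Here too, one event launches a response of unknown duration. When consumers draw on a fixed ration, the gap between them opens early and closes as the ration runs out. The medium change corresponds to the trypsin, and two exhausted wells to the indistinguishable week-old cultures. Late sampling would make both rates too low and could erase a regional difference. Neither parallel tells us how soon to look.

A closer guide comes from patient-derived glioblastoma monolayers, which share astrocytes' glutamate transport machinery. In such medium they can remove the glutamate within about 3 hours, spending the remaining 21 with almost none, so daily consumption merely equals supply. That finding varies between laboratories, and for our astrocytes it is a suspicion to test.

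Collect medium from separate wells at 0, 0.5, 1, 2, 3, 6 and 24 hours, with cell-free controls. Fit the initial straight portion, and see whether dropping its last point changes the slope. If it does, sample sooner or increase the volume. Compare regions using the corrected slope multiplied by volume and divided by cell protein.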